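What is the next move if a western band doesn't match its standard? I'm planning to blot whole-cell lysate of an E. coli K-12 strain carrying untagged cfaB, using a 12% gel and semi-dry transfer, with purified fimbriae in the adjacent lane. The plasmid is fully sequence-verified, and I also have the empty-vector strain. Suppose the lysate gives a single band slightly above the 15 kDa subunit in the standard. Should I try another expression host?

Best answer: Most people would suspect a cloning error that adds residues, but your sequencing rules that out.

Notice instead that your two lanes would differ in both the source of the protein and the company it keeps. How fast something moves through a gel depends partly on what is loaded with it. When the backgrounds differ, you can't assign a gap to the molecule itself.

Here only one lane contains lysate, and E. coli lysate can consistently slow CfaB on 12% gels. Even the subunit from purified fimbriae moves up to about the lysate position when the two are mixed, though the responsible component is unknown. A slightly high band is therefore just what a working strain might give, and changing hosts could waste weeks.

The band to match is that of purified protein in lysate, and I'd include it on your very first blot. Prepare empty-vector lysate under the same growth conditions, at the same cell equivalents. Mix fimbriae into part of it, aiming for a band about as strong as your test band, and then add sample buffer. Load pure fimbriae, spiked lysate, test lysate and unspiked lysate in neighbouring wells. If the test matches the spike and the unspiked lane is blank there, keep your host. If it's hard to call, add fimbriae to the test lysate itself. One stronger band supports a lysate effect, while a persistent doublet suggests a real difference, such as incomplete processing.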